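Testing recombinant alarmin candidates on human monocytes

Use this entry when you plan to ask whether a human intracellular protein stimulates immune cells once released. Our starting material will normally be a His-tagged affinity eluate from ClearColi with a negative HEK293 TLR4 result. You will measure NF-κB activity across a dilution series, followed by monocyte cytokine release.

1. Switch to mammalian expression if practical, because even TLR4-negative ClearColi protein can carry bacterial stimulants.
2. Otherwise, obtain THP-1 reporters with added TLR4, MD2 and CD14. They reveal this activity strongly. The parental cells show little of it, although they respond well to synthetic TLR2 ligands.
3. Dialyze into phosphate buffer (pH 7.4, 150 mM NaCl), keeping an untreated reference for comparison.
4. Rinse 200 µl of polymyxin B resin twice with endotoxin-free PBS. Mix continuously with 1 mg of protein in 1 ml at room temperature for 8 hours, then remove it. This strongly reduces reporter activation.
5. Verify recovery and function before scaling up, since the procedure is established for only one cobalt-purified protein and one reporter clone.
6. Expose 50,000 reporters in 100 µl to each sample for 24 hours. Equalize protein concentrations so losses cannot imitate purification.
7. Run buffer, lipopeptide and ultrapure LPS controls. Standard LPS also stimulates cells without TLR4 responses.
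8. Skip resin if the reference is silent and controls work. Otherwise treat, retest and confirm on monocytes. If activity remains, test mammalian protein before calling it an alarmin.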